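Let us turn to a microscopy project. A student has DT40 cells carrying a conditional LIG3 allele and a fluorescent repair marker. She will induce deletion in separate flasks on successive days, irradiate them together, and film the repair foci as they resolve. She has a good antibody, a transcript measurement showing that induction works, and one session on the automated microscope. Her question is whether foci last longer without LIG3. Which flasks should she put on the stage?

She should image the ones that have lost ligation activity and are still healthy. Most of us would pick whichever flask gives an empty western lane. But here the band outlasts the function. Activity is nearly gone two to three days after induction, apoptosis sets in at about four, and the antibody is still seeing something well after that.

So she rehearses first, with controls and flasks induced for one, two, three, three and a half, four, and five days. She scores apoptosis in each. Then she freezes and thaws cells three times in hypotonic buffer, extracts with 500 mM KCl, clarifies, and dialyzes.

Each 20 µl reaction gets 0.5 to 2 µg of extract and 50 ng of plasmid cut to leave cohesive ends, in 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. After an hour at 25°C, she removes protein and runs an agarose gel. Circles, dimers, and multimers are products. She divides products by products plus linear substrate, and calibrates against diluted control extract.

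Why is crude extract good enough? Under these conditions LIG3 dominates, and joining needs neither LIG1 nor LIG4.

Next she challenges the negative result. Going from 0.5 to 5 µg should achieve nothing, adding about 5 ng of pure LIG3 should revive joining, and nick sealing of labeled oligo(dT) on poly(dA) should be down too.

She will probably end up filming the day 3 and day 3.5 flasks. Their foci may resolve normally, because living cells use LIG4 and LIG1. Studying alternative joining means disabling the canonical route, and excluding trace enzyme or early apoptosis means repeating in nulls rescued by another mitochondrial ligase.

Remember that this unexplained mismatch rests on one cell system and one antibody, with mixed results elsewhere. Run your own blot beside your own activity curve.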